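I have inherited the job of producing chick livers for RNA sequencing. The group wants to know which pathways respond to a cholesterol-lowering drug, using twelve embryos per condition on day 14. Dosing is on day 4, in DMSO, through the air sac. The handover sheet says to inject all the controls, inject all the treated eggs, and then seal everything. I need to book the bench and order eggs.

My livers will come only from survivors, so dosing matters first. That sheet leaves controls standing longest. Even brief upright spells of several minutes reportedly kill extra embryos, presumably because they float under the DMSO. I could end up sequencing differently selected groups.

I will alternate conditions and get each egg injected, sealed and lying sideways before lifting another. They will incubate sideways too. Since the warning is anecdotal, I will rehearse with vehicle and uninjected eggs, then size my order from those losses.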